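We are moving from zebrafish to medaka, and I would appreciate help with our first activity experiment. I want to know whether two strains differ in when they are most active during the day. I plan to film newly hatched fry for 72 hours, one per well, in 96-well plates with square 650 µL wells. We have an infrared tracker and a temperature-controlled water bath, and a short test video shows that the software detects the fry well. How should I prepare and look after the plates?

Most people would start with open wells and replace the lost water each day. Unfortunately, evaporation leaves the salts behind. Concentration rises by a factor of 1/(1 − f) when a fraction f is lost, so a 10% loss means about 11% more concentrated medium, followed by sudden dilution and a disturbance when you refill.

For zebrafish aged 4 to 7 days, the better choice is optical adhesive film. Despite the apparent threat to oxygen supply, it causes no evident harm, and behavior is reportedly stronger for longer. The benefit has not been quantified, and the salt explanation is untested. Medaka may have different oxygen needs, so begin with a pilot.

1. Divide siblings from each strain between a sealed plate and an open plate refilled daily, at your usual rearing temperature.
2. Load one fry per well and bring the medium to about rim level.
3. For the sealed plate, dry the rims, roll clear qPCR film across from one edge, and press around every well.
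4. List wells containing bubbles and exclude them, because bubbles can confuse the tracker.
5. Set movement thresholds with the film in place, verifying them against video in light and darkness.
6. Leave the film on for all 72 hours, without feeding or changing medium. Monitor temperature and video from outside, and stop if the fry show distress.
7. Afterward, examine the fry and exclude wells with new bubbles or leaks.
8. Plot activity for each day and night. Look for a clear rhythm and sustained activity through the last day. If these fade, check health, temperature, and adhesion.

If both strains stay healthy and perform at least as well under film, seal the main experiment, adding enough fry to cover the pilot's bubble losses. Otherwise, use open wells with daily refills. Handle both strains identically before comparing their peak activity times.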